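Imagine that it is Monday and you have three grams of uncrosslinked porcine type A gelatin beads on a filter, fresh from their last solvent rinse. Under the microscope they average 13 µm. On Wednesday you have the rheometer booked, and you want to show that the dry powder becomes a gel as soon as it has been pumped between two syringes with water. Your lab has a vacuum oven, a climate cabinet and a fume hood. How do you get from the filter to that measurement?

Many of you will pick the vacuum oven with the heater off, because it sounds gentle. But high vacuum leaves these beads slower to take up water, even at room temperature. The gel forms when shear sticks wet surfaces together, and you finish pumping in under two minutes. A bead that wets late probably misses much of its chance to bond.

So choose the climate cabinet, with ventilation. Spread the beads thinly and give them 24 hours at ordinary atmospheric pressure, 25 °C and about 25% relative humidity. Weigh them until you know the mass has settled, then cap the jar. Please don't add a spell under vacuum for good measure.

Next, pipette 20 µL of water onto a little powder. You want it gone in about a second. If it sits for several, you have a slow powder, however steady its weight.

Now put 400 mg in one syringe and 1.6 mL of water in the other, exclude air, and pump for 100 round trips, one per second, at 25 °C. Go straight to parallel plates and read the storage modulus at 25 °C, 1 Hz and 0.5% strain. Expect something around a hundred pascals, or a few kilopascals with 200 cycles.

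What if wetting is slow or the gel is feeble? Mix three samples immediately and three after 60 minutes in water. If waiting brings the stiffness back, hydration was the limit, and that batch keeps its wait. Vacuum-dried powder gets the hour by default. Match cycles, air and bead size, because an equal volume of air can stiffen the gel roughly tenfold, and coarser beads can soften it severalfold.

We don't know the molecular reason for the wetting change, and the evidence covers just one gelatin. If you freeze-dry or store over desiccant, let the droplet and the soak tell you whether it matters.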